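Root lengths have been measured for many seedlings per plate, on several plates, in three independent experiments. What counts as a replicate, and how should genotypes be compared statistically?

The independent experiment is your replicate for claiming a reproducible genotype difference, so n is three. Seedlings on a plate share conditions, and treating them all as independent makes p values too small.

The simplest sound analysis is to average seedlings per genotype within each plate, then average those values within each experiment.

- For two genotypes, run a paired t test on the three pairs of means.
- For more, use ANOVA with genotype and experiment as factors, followed by Dunnett's test against wild type or Tukey's for all pairs.
- If numbers are very uneven, use a mixed model. With R's lmerTest, that is length ~ genotype + (1|experiment) + (1|experiment:genotype) + (1|plate), with unique plate labels. Three experiments can give singular fits, in which case fall back on the means.

Log-transform lengths if spread grows with the mean or differences are proportional. Avoid setting wild type to 100% in each experiment and then testing against it as an ordinary group, because that erases its variance.

Plot individual seedlings faintly, coloured by experiment, with experiment means on top, and report the difference with its 95% confidence interval. If the result is borderline, a follow-up with more experiments will help more than extra seedlings, ideally with genotypes sharing plates.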